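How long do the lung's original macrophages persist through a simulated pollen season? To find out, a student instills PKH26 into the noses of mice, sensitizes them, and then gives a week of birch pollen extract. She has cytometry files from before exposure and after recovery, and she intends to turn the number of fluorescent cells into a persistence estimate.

Fluorescence records possession of dye, however it was obtained. Allergen challenge can leave dendritic cells briefly fluorescent while monocytes and granulocytes remain blank, so clean files from either side cannot establish specificity. She therefore needs labeled, pollen-exposed lungs early and late in the challenge week, alongside saline and undyed exposed controls. She should distinguish dendritic cells using CD64 and MerTK, then calculate positive counts and positive/total per gate. Interstitial macrophages may also label initially, so they need their own baseline. Whether pollen causes this uptake is uncertain until she measures it.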